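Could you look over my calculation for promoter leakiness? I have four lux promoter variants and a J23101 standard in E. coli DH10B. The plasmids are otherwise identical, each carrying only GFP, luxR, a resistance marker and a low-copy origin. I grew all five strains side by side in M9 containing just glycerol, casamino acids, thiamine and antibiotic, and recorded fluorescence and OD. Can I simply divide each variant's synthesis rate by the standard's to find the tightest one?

Yes, go ahead. J23101 can be an unreliable standard when cells contain both LuxR and its inducer, AHL, because together they can repress it and inflate the ratios. Your medium contains no AHL and your plasmids encode nothing that makes it, so the identically treated standard is appropriate. Sharing the luxR cassette also matches its burden across strains.

Subtract backgrounds, average S = (dF/dt)/OD over exponential growth, and calculate S(variant)/S(J23101). The lowest ratio identifies the tightest variant. Note in your methods that the standard expressed LuxR without inducer.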